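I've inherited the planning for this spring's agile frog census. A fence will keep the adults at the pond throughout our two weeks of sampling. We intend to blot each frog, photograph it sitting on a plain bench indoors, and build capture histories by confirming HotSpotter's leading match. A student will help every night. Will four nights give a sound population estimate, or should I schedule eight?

Migration would ordinarily trouble a closed-population model, but the fence covers that. I'm less comfortable that every identity rests on an image of something lumpy in a posture of its own choosing. Lumps make shadows that imitate markings, and posture decides which real markings show. Repeating such a measurement repeats its errors.

Here, I can't be sure how well sitting frogs will match, but skin shadows and folded shanks will probably turn some recaptures into apparent first captures. That inflates the estimate, and eight nights could simply give me a narrower interval around the wrong number.

So the photography must be settled before the calendar. I'll take the pictures through water to suppress highlights and relief shadows, with the legs held to expose their pattern consistently. The student will rinse each frog, take its ankles and briefly submerge it in a plain tub of clean, shallow water, drawing the legs gently back short of straight. I'll shoot from overhead, shaded and without flash, and let the recapture rate from those pictures decide whether we need more than four nights.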